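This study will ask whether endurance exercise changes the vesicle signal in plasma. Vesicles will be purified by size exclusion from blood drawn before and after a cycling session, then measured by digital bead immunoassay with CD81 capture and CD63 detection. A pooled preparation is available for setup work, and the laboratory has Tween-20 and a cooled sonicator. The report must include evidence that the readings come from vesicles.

**Rationale.** The disruption control will be verified before participant samples are analyzed. Persistence in Tween-20 will not be grounds for calling a sample nonspecific, because this detergent can increase real vesicle signal. Extended sonication can reduce the signal to near background. Both effects rest on limited measurements of one commercial plasma standard, and neither has an established mechanism, so both will be checked in our pool.

**Conditions.** One pooled preparation will supply an untreated aliquot, aliquots in 1%, 5% and 15% Tween-20, and aliquots sonicated with cooling for 5 and 20 minutes. Equal inputs will be assayed in triplicate. Within each condition, samples, blanks and calibrators will contain the same detergent concentration.

**Calculation.** We will calculate the following from the replicate means:

Fraction remaining = (treated signal − its matched blank) / (untreated signal − its matched blank).

A value near zero identifies a candidate control. A value showing persistent or increased signal disqualifies the treatment, without disqualifying the preparation.

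**Antigen survival.** Each candidate will be assayed for CD81 alone and CD63 alone, alongside untreated material. Both must survive, since damaged epitopes would also erase the sandwich signal.

**Contingency.** If no treatment removes the signal, or if antigens are lost, we will first vary the sonication settings or try a stronger detergent. Any revised treatment must meet the same two requirements.

**Main outcome.** Each participant's change will be calculated from untreated, blank-corrected readings. It will be reported as a change in CD81/CD63 signal, because detecting both markers does not establish that particles are intact.

**Decision rule.** A detergent will serve as the control if it brings the signal close to blank and leaves each antigen detectable. Otherwise, sonication will be used if it meets that standard. Participant samples will stay frozen until one treatment qualifies.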